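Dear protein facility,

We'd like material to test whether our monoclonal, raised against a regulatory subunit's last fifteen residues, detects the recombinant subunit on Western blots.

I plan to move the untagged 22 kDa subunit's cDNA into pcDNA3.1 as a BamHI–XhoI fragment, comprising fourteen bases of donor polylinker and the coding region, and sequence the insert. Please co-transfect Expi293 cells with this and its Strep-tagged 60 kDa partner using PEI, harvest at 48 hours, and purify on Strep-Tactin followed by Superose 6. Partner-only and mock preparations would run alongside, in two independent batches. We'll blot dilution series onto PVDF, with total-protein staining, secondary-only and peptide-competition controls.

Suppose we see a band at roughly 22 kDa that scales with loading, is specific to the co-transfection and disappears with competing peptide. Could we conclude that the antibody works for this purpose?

Because the antibody targets the extreme C terminus, I first ask whether the construct will present that sequence properly. The subunit is untagged, so nothing is deliberately attached to the epitope. A missing stop codon would add vector-encoded residues, but sequencing the insert will reveal that. The fourteen polylinker bases also deserve a thought, since they could supply a poor initiation context or an upstream ATG. Their length does not itself shift the frame, because translation sets its frame at the start codon. Poor initiation would mainly threaten expression and make a blank blot ambiguous, whereas you are asking about a positive result.

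Could the band be something else? Expi293 cells might contain an endogenous version of the subunit that binds the tagged partner, but that should also appear in the partner-only preparation. The same comparison addresses a 22 kDa fragment of the partner, while the mock covers host proteins that bind Strep-Tactin. Peptide competition alone would not establish identity, because it also blocks cross-reactions at the same antibody binding site. Combined with the expected size and dependence on the subunit's cDNA, however, it is persuasive. The secondary-only blot addresses signal from the detection reagent.

I also consider whether purification could lose the subunit, since it must stay bound to its partner through two columns. Superose 6 may separate the complex poorly from free partner, but neither issue would create the band you describe. Total-protein staining and the dilution series help relate the signal to the material loaded. Purified material is an easier test than crude lysate, but your question concerns recombinant protein and makes no claim about endogenous detection.

I would go ahead as planned and, given that result in both batches, conclude that the antibody detects the recombinant subunit on Western blots. I am confident that the risk of a false positive is low, because the plausible alternative sources of the band are each covered by a control.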